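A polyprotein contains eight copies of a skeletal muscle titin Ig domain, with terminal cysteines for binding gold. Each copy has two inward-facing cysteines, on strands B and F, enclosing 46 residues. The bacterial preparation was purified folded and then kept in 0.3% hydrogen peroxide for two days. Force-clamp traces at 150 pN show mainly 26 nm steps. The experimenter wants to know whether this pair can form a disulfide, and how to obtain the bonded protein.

Each step measures the chain released by unfolding. A disulfide withholds roughly 0.4 nm of contour per enclosed residue, and the chain is about 87% extended at this force. Hence a bonded domain should give 26 − (0.4 × 46 × 0.87) ≈ 10 nm, and the observed domains are mostly reduced.

Bond formation, however, requires oxidant access as well as neighboring sulfurs. The fold probably excludes peroxide, so long steps are expected even from a pair capable of bonding. Waiting longer helps little, and a catalyst is needed.

Therefore, remove reductants and copper-binding chelators, then incubate overnight in 0.3% peroxide with 1 mM CuCl₂, moving from 4 °C to room temperature if conversion lags. The terminal thiols oxidize too, but their exposure lets 20 mM TCEP restore them selectively in 30–60 minutes on ice. Finish with size exclusion.

It follows that the oxidized fraction is N(10 nm)/[N(10 nm) + N(26 nm)], provided pulls also unfold the potentially stronger reduced domains. Few constructs support this recipe, so compare with untreated protein and check mass and aggregation.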